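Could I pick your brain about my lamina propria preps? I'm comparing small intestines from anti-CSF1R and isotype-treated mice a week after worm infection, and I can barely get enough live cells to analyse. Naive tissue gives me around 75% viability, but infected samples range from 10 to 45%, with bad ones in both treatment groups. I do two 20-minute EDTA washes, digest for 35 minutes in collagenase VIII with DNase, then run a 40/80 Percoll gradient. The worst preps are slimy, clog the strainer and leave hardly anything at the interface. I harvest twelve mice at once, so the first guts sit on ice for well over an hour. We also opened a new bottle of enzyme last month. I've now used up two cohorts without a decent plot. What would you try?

My best bet is mucus plus the long wait. Worm-infected small intestine is notoriously difficult, and the slime traps cells before they reach the interface. Overdigestion comes next, though the new enzyme is less likely to be responsible if your good naive preps used it.

I'd change these:

- Harvest two to four mice at a time, and open and wash each gut immediately in cold calcium- and magnesium-free HBSS with 2 to 5% serum.
- Gently wipe off mucus on damp paper, then add a 10-minute wash with 1 mM DTT. Shorten the EDTA washes to 10 to 15 minutes at 2 mM, rinsing well afterwards because EDTA inhibits collagenase.
- Try digesting for 15 to 25 minutes, starting around 0.5 mg/ml, and quench with cold medium containing serum.
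- Filter through 100 µm, then skip Percoll or use a single 30 to 40% spin and keep the pellet.

Before another cohort, check whether viability fell with harvest order. Then split tissue from two or three infected mice to compare immediate with delayed processing, and short with usual digestion, adding another enzyme lot if available. Count live CD45-positive cells before and after Percoll to distinguish death from gradient loss.

Fix a Swiss roll from every mouse, too, so that F4/80 staining can still show depletion if the flow fails.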